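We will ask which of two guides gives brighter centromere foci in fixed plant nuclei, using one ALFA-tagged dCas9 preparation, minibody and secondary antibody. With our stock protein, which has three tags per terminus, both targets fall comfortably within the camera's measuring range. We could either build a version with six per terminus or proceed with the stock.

A probe with few detector sites can give away signal, and this one does. Under two-layer detection, brightness is nearly proportional to tag number from three to twelve, so six per terminus would about double yours. Short linkers would add nothing measurable, and twelve per terminus would weaken labelling and raise background.

That loss could change your answer if it differed between samples or pushed one below detection. Here the same protein serves both guides, and both are readily measurable. Doubling both signals would leave their order unchanged. Proceed with the stock, and compare background-subtracted foci at the same exposure.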